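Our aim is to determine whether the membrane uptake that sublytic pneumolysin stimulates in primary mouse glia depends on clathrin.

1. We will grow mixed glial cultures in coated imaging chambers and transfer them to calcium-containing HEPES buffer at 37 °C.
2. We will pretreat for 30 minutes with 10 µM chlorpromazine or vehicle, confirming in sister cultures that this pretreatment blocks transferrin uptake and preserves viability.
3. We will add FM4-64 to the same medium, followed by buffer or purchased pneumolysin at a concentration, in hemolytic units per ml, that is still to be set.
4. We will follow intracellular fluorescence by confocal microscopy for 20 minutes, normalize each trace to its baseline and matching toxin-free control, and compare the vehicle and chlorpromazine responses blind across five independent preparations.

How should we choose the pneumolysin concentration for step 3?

Hemolytic units describe how readily the toxin lyses red cells, which helps me compare lots but says little about glia that can repair their membranes. The dose therefore has to come from a titration on these cultures, and I need to decide what should count as sublytic.

FM4-64 reports endocytosis only while the plasma membrane keeps it out of the cytoplasm. A pneumolysin pore is easily wide enough to admit it, and dye that gets through will light up internal membranes. A cell could leak, reseal and survive while appearing to have taken up a lot of membrane. So I would not trust survival or the release of a large enzyme such as LDH to set the limit. I need exclusion of a small dye.

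My next thought is to titrate toxin alone, but chlorpromazine is still in the medium at step 3. It inserts into membranes and interferes with calmodulin and acid sphingomyelinase, so it could change pore formation or weaken repair. A dose that vehicle cells tolerate might then make treated cells leak, and the extra FM4-64 signal could conceal a real block of endocytosis. Conversely, if the drug reduces pore formation, uptake could fall without clathrin being involved. The sister cultures and toxin-free controls cover the effects of the drug alone, but neither can reveal an interaction with toxin. The calcium and temperature do not worry me, since both support normal repair.

I am confident that leakage would distort the result, though unsure how far chlorpromazine will shift the threshold. I would therefore run a twofold dilution series of one toxin lot in both vehicle and chlorpromazine, under the exact imaging conditions, and choose the highest concentration that leaves both groups excluding SYTOX Green for the full 20 minutes, provided it still stimulates punctate FM4-64 uptake in vehicle cells. I would keep SYTOX Green in the real experiment and report the leaky fraction in each arm. I would also check in sister wells that this dose gives a similar early calcium rise with and without the drug, as evidence that both arms receive a comparable stimulus.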